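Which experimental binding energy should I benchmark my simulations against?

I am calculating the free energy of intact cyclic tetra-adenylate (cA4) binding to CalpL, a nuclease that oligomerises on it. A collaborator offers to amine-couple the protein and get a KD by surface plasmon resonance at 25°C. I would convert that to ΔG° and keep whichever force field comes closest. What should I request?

Ask for a surface-density series. Tightly packed CalpL assembles and cleaves cA4, which inflates the fitted KD about 50-fold. Your target would be over 2 kcal/mol too unfavourable, rewarding a force field that underbinds.

Have your collaborator reduce the coupling concentration in twofold steps from 1000 nM until the cA4 KD plateaus, measuring non-cleavable 2′F-cA4 on the same surfaces. The two agree once the protein is sparse. Report both, and rank your force fields against ΔG° = RT ln(KD/1 M), using the cA4 plateau.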